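A bacterial geneticist would naturally assume that a normal reporter signal means a normal sensor kinase. But a remnant of this enzyme's activity can drive the entire response, so serious defects emerge only when its reaction rate is measured directly.

A yeast biologist may likewise trust normal protein import into peroxisomes, although surplus carrier can cover for faulty transport until carrier levels are lowered. Both readouts are full long before the machinery is at capacity.

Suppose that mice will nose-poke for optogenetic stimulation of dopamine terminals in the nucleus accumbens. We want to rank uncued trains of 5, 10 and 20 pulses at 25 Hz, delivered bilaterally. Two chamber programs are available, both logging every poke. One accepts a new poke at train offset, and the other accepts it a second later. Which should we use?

The first program demands so little that unequal inputs may all produce maximal output.

| Case | Underlying quantity | Readout | Sharper test |
|---|---|---|---|
| Bacteria | Kinase activity | Reporter | Direct assay |
| Yeast | Transport capacity | Import | Less carrier |
| Mice | Reinforcement | Poke rate | Brief wait |

The trains could thus be falsely ranked as equal. In mice lever-pressing for VTA dopamine stimulation, immediate re-arming can do this, probably by letting them reach top speed, and a 1 s lockout can reveal the order.

Start with the second program, but pilot it against the first, since labs disagree and terminals and nose-pokes may behave differently. Lengthen the wait slightly if every train sustains baseline rates, remembering that 3 s can suppress them all, and shorten it if all approach extinction.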